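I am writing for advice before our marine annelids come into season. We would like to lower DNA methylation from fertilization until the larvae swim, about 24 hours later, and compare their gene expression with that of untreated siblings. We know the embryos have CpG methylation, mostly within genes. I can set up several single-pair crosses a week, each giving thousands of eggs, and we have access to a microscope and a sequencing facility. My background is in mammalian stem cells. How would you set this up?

Spend your first weeks comparing drugs, because the ones you know from stem cells may fail here. Decitabine strongly demethylates Platynereis larvae after cleavage, though they later die, yet it stops Owenia eggs from dividing at all. In Owenia, 5-azacytidine does damage without measurable demethylation, and zebularine at 50 µM lowers methylation by just a few percent. Expect the answer to depend on species and stage.

**Compare candidates together.** Give portions of each brood zebularine at 10, 25, 50 and 100 µM, GSK-3484862 at roughly 5 µM, any other inhibitor you favor, and matching solvent. GSK-3484862 is a non-nucleoside DNMT1 inhibitor that removes most methylation from Nematostella embryos without visible defects. It still needs testing in annelids.

**Watch development.** Note first cleavage, gastrulation, survival, larval size, gut, ciliary band, apical organ and chaetae. Count immature but patterned larvae apart from arrested or disorganized embryos.

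**Measure the DNA itself.** Submit at least three independent crosses for shallow enzymatic methyl sequencing with conversion controls. Methylation is methylated CpG calls divided by all CpG calls. Absolute loss is the control value minus its treated partner, and relative loss is that difference divided by the control.

**Accept a modest effect.** Settle on the lowest dose that lowers methylation reproducibly and leaves gastrulation and the body plan intact. Insisting on a large loss or perfect larvae could eliminate your only useful treatment.

**Replicate for that effect.** You need about 8(s/d)² + 2 crosses for 80% power, where d is the observed loss and s is the standard deviation of paired differences. If s is half of d, that means four crosses. If it is one and a half times d, it means twenty.

**Check the final samples.** Confirm the loss genome-wide, because analogs trap methyltransferases and thin methylation diffusely, sometimes without any significant regions. Ask whether responding loci were methylated in controls, as unmethylated responders suggest indirect effects. Include transposable elements, treating intergenic copies separately from those transcribed with host genes.

Finally, plan an independent test, such as genetic disruption, to distinguish demethylation from toxicity.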